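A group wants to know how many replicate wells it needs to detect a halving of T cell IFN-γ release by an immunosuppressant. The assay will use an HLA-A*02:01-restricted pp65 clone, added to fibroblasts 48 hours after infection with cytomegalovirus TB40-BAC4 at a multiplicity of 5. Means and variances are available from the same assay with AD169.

Pilot the drug-free response before calculating replicates, because there may be nothing to halve.

Measured IFN-γ is background plus release driven by displayed peptide. Subtracting background and scaling to the clone's capacity gives R = (infected − uninfected) / (peptide-loaded − uninfected).

Display depends on antigen supply and surviving HLA. AD169 delivers abundant pp65, which probably gets presented before evasion takes hold. With less pp65, US11 alone appears sufficient to prevent detection. R can therefore approach zero with TB40-BAC4 on this schedule, despite IFN-γ pretreatment and the absence of US2, US3 and US6. The difference sought, R/2, vanishes with it, so a discounted AD169 mean cannot justify a sample size.

Measure pilot supernatants undiluted, alongside uninfected, peptide-loaded and AD169 controls from the same fibroblast line. Confirm infection by IE-1 staining. If R is negligible, vary timing, dose and effectors separately with one stock. Receptor-engineered T cells present from infection onward can respond, for example. The mechanism is inferred and laboratories report mixed results, so calculate replicates from your own working condition.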